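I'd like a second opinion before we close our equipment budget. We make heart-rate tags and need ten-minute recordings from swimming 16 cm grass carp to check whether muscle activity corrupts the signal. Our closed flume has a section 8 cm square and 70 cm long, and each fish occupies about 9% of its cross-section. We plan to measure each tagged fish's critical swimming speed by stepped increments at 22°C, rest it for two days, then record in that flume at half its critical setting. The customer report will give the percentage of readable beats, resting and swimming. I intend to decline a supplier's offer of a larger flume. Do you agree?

The purchase matters only if the small flume would prevent a fair test of signal quality during steady swimming. Blockage is the first concern, because a fish accelerates the water around itself in a closed section. At about 9% of the area, it falls just under the usual 10% threshold for correction, and it will be the same during calibration and recording.

Room to move comes next. A steadily swimming 16 cm fish sweeps its tail through roughly a fifth of its length, a little over 3 cm, which fits within an 8 cm width. The section is more than four body lengths long. Confinement could still restrict burst-and-glide swimming near exhaustion, so critical speed might differ from that measured in a larger flume. This would matter if the value were reported as the species' capacity or transferred to other equipment. Here it only sets a moderate workload for the same tagged fish in the same apparatus, and half that setting should produce the sustained muscle activity the test needs.

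Two days should allow adequate recovery from the stepped trial, and ten minutes at moderate effort is unlikely to cause fatigue or oxygen shortage with normal aeration and flushing. Each fish also supplies its own resting comparison, so tag placement and individual anatomy are held constant. The reported outcome is the percentage of readable beats under those two conditions, which does not depend on an unbiased estimate of open-water performance.

Declining the larger flume is reasonable, and it is unlikely that buying it would change the answer to this question. Go ahead as planned, describing the swimming condition in the customer report as steady swimming at half the critical speed measured in this flume.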